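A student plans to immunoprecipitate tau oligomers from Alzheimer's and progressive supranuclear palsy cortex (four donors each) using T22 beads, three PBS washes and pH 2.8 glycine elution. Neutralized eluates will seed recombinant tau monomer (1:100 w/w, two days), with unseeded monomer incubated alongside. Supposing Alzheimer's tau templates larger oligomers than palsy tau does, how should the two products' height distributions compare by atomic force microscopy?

If this comparison misled you despite a clean unseeded control, the likeliest source would be the eluate, which that control never receives. Three PBS washes could leave some β-amyloid, particularly from Alzheimer's cortex, and acid could release some antibody. However, the whole seed is only about 1% of the final protein mass, and contaminants are a fraction of that. To shift the distribution directly, they would have to supply a substantial share of the counted particles, which is unlikely if seeding converts an appreciable amount of monomer. Cross-seeding by β-amyloid is possible, but it would have to outcompete the enriched tau seeds acting on their own protein.

The control also cannot reveal whether pH 2.8 erased the seeds' structural differences. That would take extensive disassembly or refolding, whereas brief glycine elution with prompt neutralization generally leaves tau assemblies able to seed. Outright inactivation would show up as products resembling the unseeded sample.

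On your supposition, the Alzheimer's-seeded products should be shifted toward greater heights, with higher donor medians than the palsy-seeded products, although the distributions will probably overlap. The unseeded sample should show mostly low, monomer-sized features and few oligomers.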